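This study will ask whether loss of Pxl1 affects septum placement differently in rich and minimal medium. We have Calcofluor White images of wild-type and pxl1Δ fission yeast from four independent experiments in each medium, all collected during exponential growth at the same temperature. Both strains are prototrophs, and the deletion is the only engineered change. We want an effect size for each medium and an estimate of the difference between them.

The analysis will compare mutant and wild type directly. That approach can mislead when strains express GFP-Bgs1, which partially relieves pxl1Δ ring sliding and septation defects and so narrows the gap from an already normal control. Here the deletion is the only modification. Bgs1 is therefore untagged, and the two existing strains are sufficient.

1. We will code the image files so that the scorer knows neither strain nor medium. Every intact cell with both tips in focus will be eligible.
2. We will classify cells as having no septum, one septum or multiple septa, and report each proportion separately.
3. For singly septated cells, we will measure total length L and the distance d between the septum and the nearer tip. Percent offset will be 100 × (L/2 − d)/L. Scaling by length allows for differences in cell size between media.
4. We will plot the offset distributions and calculate each culture's fraction of septa with an offset above 10%. This fraction is the primary outcome.
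5. Within each experiment and medium, we will subtract the wild-type fraction from the mutant fraction. We will report the mean difference and its 95% confidence interval, treating experiments as the replicates.
6. Within each experiment, we will subtract the effect in rich medium from the effect in minimal medium and summarize that contrast in the same way.

The estimates will be reported without adjustment as the effects of deleting pxl1 in these conditions. If an effect is small and its interval is narrow, we will conclude that the deletion has a small effect on septum position in that medium. Because still images record where septa ended up, our conclusions will concern placement and will make no claim about how fast rings move.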